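How much of a measurement belongs to the thing we name it after? Let me begin this letter with two cases.

In maize leaves, mass spectrometry overstates how much sedoheptulose bisphosphate is working in photosynthesis. Much of the signal never picks up label from heavy carbon dioxide, so it lies outside the cycle, perhaps in a separate pool or an indistinguishable compound.

The enzyme Sirt4, which strips chemical groups from peptides, is often followed through the breakdown of its cofactor. Yet one peptide also provokes breakdown while staying intact, so the enzyme looks too productive. In both cases, one process gets credit for a total with several sources.

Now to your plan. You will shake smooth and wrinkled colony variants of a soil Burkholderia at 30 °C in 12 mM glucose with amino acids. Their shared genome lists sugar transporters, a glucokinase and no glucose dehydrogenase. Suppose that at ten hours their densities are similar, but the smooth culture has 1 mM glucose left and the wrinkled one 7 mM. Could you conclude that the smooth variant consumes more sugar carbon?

Glucose loss is another such total, since anything that alters the molecule adds to it. Like the spent cofactor, it stands in for the process you care about, and it too has a side reaction. These bacteria can oxidize glucose to gluconate, which stays in the medium with all six carbons, unseen by your assay. You would overstate consumption, and might rank the variants backwards.

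The missing annotation is no protection. Burkholderia without an assigned glucose dehydrogenase can accumulate roughly 30–90% of its glucose as gluconate, depending on the variant, and use it only later. That range rests on one species and cannot serve as a correction.

Please measure glucose and gluconate in uninoculated medium and in supernatants throughout growth, checking for 2-ketogluconate too. Add them, and multiply the fall in the sum by six to get carbon consumed. If your smooth culture held 9 mM gluconate, it would have lost 92% of its glucose while consuming only 17% of that carbon.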